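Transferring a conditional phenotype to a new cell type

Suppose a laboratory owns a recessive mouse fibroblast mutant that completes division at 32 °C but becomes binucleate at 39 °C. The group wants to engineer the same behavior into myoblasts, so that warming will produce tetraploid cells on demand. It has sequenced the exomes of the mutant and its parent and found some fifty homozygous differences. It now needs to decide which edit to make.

Begin by admitting complete gene loss as a possible cause. Warming may disable a protein that is always needed, but it may also expose the absence of one that cooler cells can spare. A search confined to missense alleles of essential genes overlooks this, and can lead to months spent installing a passenger mutation.

Carry forward stops, frameshifts and canonical splice variants together with substitutions and in-frame indels. Viability of a knockout at 37 °C is no reason for exclusion. Since the cells become binucleate, shortlist genes acting in cytokinesis and adjoining processes, drawing on both kinds of cause. Find the gene whose wild-type cDNA rescues and whose mutant cDNA fails.

Next, delete that gene in the parent, recover clones at 32 °C, and examine them at 32, 37 and 39 °C. If the deletion reproduces the temperature sensitivity and re-expression corrects it, the edit to try is a simple knockout. If the gene is needed even at 32 °C, install the specific allele. Either way, retest the temperatures in myoblasts, whose threshold may differ.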